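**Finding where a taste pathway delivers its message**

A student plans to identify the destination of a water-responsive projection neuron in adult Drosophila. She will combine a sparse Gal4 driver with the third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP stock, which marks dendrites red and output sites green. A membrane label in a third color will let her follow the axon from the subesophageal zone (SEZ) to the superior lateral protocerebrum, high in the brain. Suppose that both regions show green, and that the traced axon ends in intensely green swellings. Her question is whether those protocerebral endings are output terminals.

She can read them as terminals in the ordinary way. The deciding consideration is which part of the image carries her conclusion.

This reporter stock does present a difficulty in the adult SEZ. It produces green staining there with different taste projection neuron drivers, both when the neurons have dendrites in the region and when they have terminals there. The reporter is thought to be expressed where it should not be, although that explanation is unconfirmed. Anyone claiming output from SEZ dendrites must first compare with flies lacking Gal4, then test what remains with a membrane label and an independent release-site marker.

The student's claim concerns strong signal on a traced axon in the higher brain. Whatever produces the green in the SEZ, her axon still leads to the same endings, and those endings still concentrate the vesicle marker. She therefore follows the standard mapping routine.

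First, she collects a confocal stack covering the neuron's whole course, with settings that leave the bright swellings unsaturated. This preserves their shapes and boundaries.

Second, she follows the membrane label along the axon to its final branches, recording the route and any forks.

Third, she marks the strongly green swellings on those branches. Concentrated synaptotagmin in axonal swellings is the usual light-microscope evidence for presynaptic terminals.

Fourth, she locates the endings against brain landmarks and prepares a figure showing both the full projection and a close view of the terminals. The legend can mention the SEZ staining as an observation without assigning it a function.

No additional cross is needed for this conclusion. If the endings look as supposed, she reports the superior lateral protocerebrum as an output region of the neuron.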